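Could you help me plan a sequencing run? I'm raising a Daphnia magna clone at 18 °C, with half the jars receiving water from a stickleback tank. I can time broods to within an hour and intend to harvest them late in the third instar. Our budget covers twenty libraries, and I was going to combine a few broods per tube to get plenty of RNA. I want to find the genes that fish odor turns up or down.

Give each brood its own library. Even tightly timed broods can straddle molt sub-stages, and a lag in one treatment can swamp or mimic the odor response. Pooling conceals this permanently.

Evidence is limited to one clone, so see whether your expression clusters track the premolt markers kkv and nvd1. If so, contrast treatments only inside sub-stages where each is replicated. Next, define phase as the first principal component of the markers' variance-stabilized counts, confirm that it overlaps between treatments, and compare `~ phase + treatment` with `~ phase` by likelihood ratio.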